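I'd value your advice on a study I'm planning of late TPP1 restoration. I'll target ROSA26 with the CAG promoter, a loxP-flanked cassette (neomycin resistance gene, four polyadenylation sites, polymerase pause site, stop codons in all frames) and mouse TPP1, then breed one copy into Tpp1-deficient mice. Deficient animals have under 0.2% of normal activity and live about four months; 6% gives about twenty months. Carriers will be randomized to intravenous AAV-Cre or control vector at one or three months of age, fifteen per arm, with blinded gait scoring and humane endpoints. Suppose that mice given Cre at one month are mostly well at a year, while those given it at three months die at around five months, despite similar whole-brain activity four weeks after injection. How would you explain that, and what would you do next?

Three months is late in a four-month disease, and Cre expression and storage clearance take additional weeks. Could similar whole-brain activity hide poorer delivery to critical regions in older mice? That would need a large shift in distribution, yet the blood-brain barrier is established at both ages, secreted TPP1 corrects neighbouring cells, and little enzyme is needed. Cassette leakage would affect both groups equally.

The likeliest explanation is that by the time late treatment takes effect, neurodegeneration is too advanced to rescue. Next, I'd treat at six, eight and ten weeks to locate the window, and compare neuron counts, gliosis, storage and regional TPP1 at injection and four weeks later.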